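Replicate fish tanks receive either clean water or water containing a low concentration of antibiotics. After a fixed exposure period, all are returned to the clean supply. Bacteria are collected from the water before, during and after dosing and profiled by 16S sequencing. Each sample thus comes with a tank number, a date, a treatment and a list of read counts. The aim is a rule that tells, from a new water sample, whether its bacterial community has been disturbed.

Think of each profile as combining drift over time, tank peculiarities, sampling noise and a treatment effect. Only the last should define a positive.

That effect takes time to build, sometimes two weeks at low doses. Once dosing ends, flushing dilutes drug and suspended cells. In a well-mixed tank of volume V with flow Q, the fraction of original water remaining after time t is exp(−Qt/V). Growth and shedding replenish bacteria, so this does not predict recovery, but it plausibly explains why water can lose its shift within a week while skin stays altered. If samples without a treatment effect are called positive, a classifier is left to learn tank peculiarities. The procedure follows from isolating that effect.

1. Set aside whole tanks for testing, so that their peculiarities cannot be memorised.
2. Account for drift by comparing treated and control tanks within each date. Start at the end of exposure, then add baseline and a washout or mid-exposure date.
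3. Equalise read depth and calculate Bray–Curtis dissimilarity, Σ|x−y|/Σ(x+y), summing over taxa with counts x and y in the two samples.
4. Allow for tank variation by subtracting the mean control-to-control distance from the mean treated-to-control distance. Compare this excess with its baseline value.
5. Run PERMANOVA, permuting tanks. R² is the treatment sum of squares over the total and averages 1/(n−1) by chance for two groups totalling n tanks. Three tanks per group cannot give p below 0.1.
6. Label baseline and controls undisturbed, and confirmed divergence disturbed. Label washout water without excess as having no detectable disturbance. Omit ambiguous sets and store exposure history separately.
7. Check that scores in the test tanks rise during exposure and fall afterwards.

The timings rest on sparse evidence, and weak power may conceal residual effects. Remeasure them for ponds, recirculation, therapeutic doses or lingering residues, and assess the fish's recovery separately.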